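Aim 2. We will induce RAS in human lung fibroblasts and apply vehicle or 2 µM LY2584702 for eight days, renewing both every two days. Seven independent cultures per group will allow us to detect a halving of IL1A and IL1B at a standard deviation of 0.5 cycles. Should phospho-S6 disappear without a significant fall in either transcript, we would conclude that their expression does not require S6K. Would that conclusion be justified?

Review. Drug decay is the customary objection, but regular renewal and the blot deal with it.

My concern is the step from "the compound acted" to "the target's whole contribution was tested". One substrate cannot vouch for all that a protein does, and an active inhibitor may yield only a fraction of the effect of depletion. Here an empty phospho-S6 lane would lend authority to a test built only for large changes, and S6K would be wrongly declared dispensable.

In this model, knockdown of either S6K1 or S6K2 reduces cytokines although phospho-S6 barely shifts. LY2584702 does nearly the reverse, suppressing the marker while reducing IL1A and IL1B slightly. The mechanism is unsettled, but a nonsignificant result is the likely outcome of this aim as written.

Please plan around a much smaller effect. A 20% reduction is a reasonable assumption, and requires about 48 cultures per group at your variability. Splitting each induction between vehicle and drug may reduce that. Add combined S6K1/2 knockdown and 25 nM Torin1 as positive controls. If the numbers are prohibitive, report a confidence interval and claim only an upper limit on this compound's effect.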